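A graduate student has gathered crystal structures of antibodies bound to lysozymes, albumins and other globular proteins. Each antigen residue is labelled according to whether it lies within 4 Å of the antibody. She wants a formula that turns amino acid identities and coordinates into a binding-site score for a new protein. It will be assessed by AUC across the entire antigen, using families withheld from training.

Folding sorts amino acids between core and surface, and antibodies then sample the surface. The non-contact residues therefore have mixed frequencies, b = fc + (1 − f)s, where f is their buried fraction and c and s are their core and surface frequencies. With epitope frequencies e, the log-odds for each amino acid separate into two terms:

L = log(e/b) = log(e/s) + log(s/b).

The first term is weak, because epitopes resemble other surface. The second expresses the stronger sorting done by folding. Using only exposed residues as background sets b equal to s and erases that term, although her evaluation rewards it.

She should therefore estimate b from all non-contact training residues, including buried ones, with pseudocounts and reduced weights for redundant sequences. Each position then receives Σ(1 − 0.8d/k)L, summed over residues at Cα distances d up to k. She should tune k between 4 and 28 Å, expecting roughly 22 Å.

Blending in geometric exposure helps slightly, but cannot be relied on to replace the erased term. Regional composition probably carries information that geometry misses.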